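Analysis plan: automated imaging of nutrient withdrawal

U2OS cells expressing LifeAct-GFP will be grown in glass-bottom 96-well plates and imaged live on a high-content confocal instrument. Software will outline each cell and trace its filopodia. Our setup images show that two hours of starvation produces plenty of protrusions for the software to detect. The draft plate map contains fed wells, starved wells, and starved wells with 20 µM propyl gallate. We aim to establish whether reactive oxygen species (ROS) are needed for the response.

The primary comparison will be starvation with and without catalase. The draft map could wrongly exclude ROS, because propyl gallate increases filopodia in starved U2OS cells. It probably mimics superoxide dismutase, converting extracellular superoxide into H₂O₂, which enters cells and signals. Catalase removes that H₂O₂.

1. Prepare imaging media without antioxidant antifade additives, which can suppress induction. Retain LifeAct, since fascin overexpression can inflate counts.
2. Assign fed wells to no addition, 0.2 mM H₂O₂, or 20 µM propyl gallate.
3. Assign starved wells to no addition, 60 µg/mL catalase, heat-inactivated catalase, propyl gallate, or propyl gallate plus active catalase. Match ethanol throughout. Include glucose add-back wells, because starvation also removes serum.
4. Rinse twice. Incubate for two hours with the assigned additions, using complete medium for fed wells and glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA for starved wells.
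5. Export number per cell and length separately, since number can change alone.
6. Repeat on independent days. From each day's mean counts, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

We will consider H₂O₂ mediation supported if active catalase suppresses induction and H₂O₂ reproduces it in fed wells. Since catalase stays outside cells, suppression will point to an extracellular pool. A propyl gallate increase that catalase cancels will strengthen this conclusion. If catalase has no effect, we will check that it blocks added H₂O₂ and leave intracellular ROS open as a possibility.

The enhancement rests on limited evidence from one cell line, so we will estimate its size from our own plates. We will describe the dismutase mechanism as inferred, because propyl gallate oxidizing in the medium could also supply H₂O₂.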